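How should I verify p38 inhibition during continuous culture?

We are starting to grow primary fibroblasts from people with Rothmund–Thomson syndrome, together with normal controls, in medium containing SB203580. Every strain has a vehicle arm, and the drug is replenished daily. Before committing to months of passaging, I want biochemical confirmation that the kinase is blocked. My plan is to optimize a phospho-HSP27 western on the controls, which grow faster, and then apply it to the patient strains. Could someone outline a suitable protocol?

Build the protocol around total MK2. The pathway runs from p38 to MK2 to HSP27, but HSP27 Ser82 is also a target of other kinases. In Rothmund–Thomson fibroblasts, SB203580 can abolish MK2 activation without lowering phospho-HSP27 at all. Normal cells do show a drop, so your optimization could look convincing and still leave you with a misleading assay.

1. Collect vehicle and treated cultures side by side for every strain while they are young and dividing, because senescence itself alters p38 activation.
2. Separate the proteins thoroughly around 45–50 kDa and blot with a total MK2 antibody. Keep the loading control away from that region.
3. Inspect the vehicle lanes first. You need a doublet, in which the slower band is phosphorylated, active MK2. Without it, the test is inconclusive.
4. As a precaution, locate the shifted band with anisomycin-treated cells (30 μM, 45 minutes). Check that phosphatase collapses it, which would not happen to an isoform.
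5. Read the treated lanes. **Loss of the upper band, with the lower band retained, confirms inhibition.** For a numerical comparison, calculate upper/(upper + lower), bearing in mind that there is no established pass mark.
6. If enough sample remains, add phospho-HSP27 and total HSP27. Adopt them for routine monitoring only in strains where they agree with MK2 on your real treatment schedule.

A persistent MK2 shift is a reason to examine the compound and its delivery. Persistent phospho-HSP27 without the shift most likely reflects MK2-independent phosphorylation, so do not chase it with more inhibitor. Phospho-p38 is no substitute, because the drug blocks catalytic activity and that band can even rise.

This behavior is known only from qualitative work on a few strains, and its cause is unresolved. Test each of yours, and do not assume it extends to other disorders.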